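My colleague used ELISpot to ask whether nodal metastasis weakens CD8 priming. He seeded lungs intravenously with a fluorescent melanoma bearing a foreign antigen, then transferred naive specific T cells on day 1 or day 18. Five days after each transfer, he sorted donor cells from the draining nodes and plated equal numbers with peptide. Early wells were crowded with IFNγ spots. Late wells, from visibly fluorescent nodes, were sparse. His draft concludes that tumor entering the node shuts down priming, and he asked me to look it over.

The conclusion does not follow, because his groups differ in time since injection as well as invasion. The crowded wells are probably the anomaly: a fresh inoculum contains dying cells that may activate antigen-presenting cells. Within about a week, small lung nodules can be well recognized yet yield few IFNγ producers, with no nodal tumor and no progressive growth. Spots alone also cannot distinguish cells that missed antigen from cells that saw it and stalled. I recommended these steps.

1. Above all, add a transfer into established disease before invasion, around day 7. Relabel day 1 as the positive control, keep the late group, and include unchallenged recipients. Use identical transfer-to-harvest intervals.

2. Run a stable, noninvasive line with the same antigen, since an aggressive line may reach the node in mid-assay.

3. Test nodes from transfer and harvest days by quantitative PCR for a tumor-specific transcript, normalized to a housekeeping gene. Take the threshold from unchallenged nodes, and spike in 1 to 1,000 tumor cells to find the sensitivity, aiming for roughly ten per million. Confirm by fluorescence or culture outgrowth.

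4. Stain for CD69 24 hours after transfer, before it fades. Harvest parallel mice at five days for ELISpot, backed by intracellular IFNγ staining after five hours of peptide restimulation.

5. Confirm division by dye dilution, and assay IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude another effector fate.

6. Read everything together. Sparse spots with baseline CD69 suggest ignorance. Sparse spots with normal CD69, division and no alternative cytokines suggest incomplete differentiation. If that occurs in nodes that remain clean, invasion is unnecessary.

This expectation rests on few mice, two related lines and one strong antigen, and other groups' findings are mixed. His own day 7 cohort must decide it. Even then, weak dendritic cell activation and suppressive factors draining from the tumor would both remain possible causes.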